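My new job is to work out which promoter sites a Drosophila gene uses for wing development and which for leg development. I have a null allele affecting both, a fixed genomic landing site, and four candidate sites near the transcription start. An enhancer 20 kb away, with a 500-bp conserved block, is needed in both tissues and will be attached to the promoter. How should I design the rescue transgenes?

I have to decide where the enhancer ends, and conservation alone won't tell me. A fragment can be enough to rescue while leaving no reserve. Remove one more input from such a transgene and an output may fail, even though a more complete gene would cope.

If the conserved block barely supports legs, then, a site that chiefly serves wings could appear vital to both. I would miss the very separation that I'm looking for. Lotus NIN behaves this way: an infection motif looks necessary for nodules too with a 1-kb enhancer piece, but not with 5 kb. The mechanism is unsettled, and I have only grounds for suspicion in flies.

I'll start with two unmutated transgenes at the landing site, one carrying the block with short flanks and the other several kilobases around it. I'll measure the fraction of flies with normal wings and, separately, normal legs. The version closest to wild type in both gets the four mutations. If any mutation wipes out both rescues, I'll repeat it with more flanking DNA before believing it.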